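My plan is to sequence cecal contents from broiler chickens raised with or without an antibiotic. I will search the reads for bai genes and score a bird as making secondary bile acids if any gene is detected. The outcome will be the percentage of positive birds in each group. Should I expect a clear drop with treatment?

Your score could stay high even if production falls. In children with short bowel syndrome, baiA, baiB, baiCD, baiF and baiH are detected in stools nearly devoid of secondary bile acids. Check that risk in chickens by comparing individual genes with cecal bile acids, including non-producing birds. Use references from diverse carriers to limit false negatives, instead of loosening thresholds. If those five genes persist without product, try scoring on baiE, with baiG and baiI supportive but not required. Compare the groups using whichever marker follows the bile acids.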